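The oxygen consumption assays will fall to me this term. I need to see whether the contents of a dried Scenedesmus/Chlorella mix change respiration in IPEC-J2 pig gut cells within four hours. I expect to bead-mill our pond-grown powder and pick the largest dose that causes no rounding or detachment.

Milling straight away could cost me most of my dose range. Over exposures this short, IPEC-J2 cells tolerate around ten to a thousand times more of this mix when it's washed first. My lot may differ, so I'll split a suspension, gently spin-wash half twice in isotonic medium, restore its volume and mill both identically. Then I'll compare four-hour dilution series alongside the saved washes and plain medium. If washing still wins at matched pigment and the extract affects respiration, I'll use it at half its limit. If the limits match, I'll skip washing.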